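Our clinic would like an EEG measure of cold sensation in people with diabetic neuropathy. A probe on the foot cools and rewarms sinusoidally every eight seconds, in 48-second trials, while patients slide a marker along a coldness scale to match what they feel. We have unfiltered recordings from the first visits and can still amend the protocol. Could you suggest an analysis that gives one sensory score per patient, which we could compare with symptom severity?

Your patients are rating in step with a very slow stimulus, at 0.125 Hz. That activity can generate peaks at 0.25 and 0.375 Hz while scarcely altering the fundamental. With the customary harmonic sum, someone who moves the marker less could seem to have a weaker sensory response. Make the fundamental alone your outcome.

The most important amendment is to add identical cooling runs with no rating. Keep the high-pass cutoff at about 0.02 Hz or below throughout.

Next, look for short evoked deflections during each cooling phase, because their repetition can masquerade as a slow rhythm. Clean every run the same way. From the original trial x, make a 0.5-second moving mean, m. Median filter m over 2 seconds, then apply a Gaussian with a full width at half maximum of 1 second, producing g. Retain x − m + g. Match the windows to the deflections you see, staying well short of eight seconds.

Fourier transform all six cycles of each trial, and average the log power over trials to obtain L. Your unpadded bins are 1/48 Hz apart, so the score is:

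L(6/48) − [L(5/48) + L(7/48)]/2

Choose the electrodes beforehand, for example Cz and its neighbors with an average reference. Also compute |mean(exp(iφ))| from the trial phases at 0.125 Hz.

Before looking at symptoms, establish that scores are above zero across patients and that this coherence exceeds what random phases give. Otherwise, report no reliable response, even if the harmonics are striking.

Finally, compare rated and unrated runs frequency by frequency. A harmonic qualifies only if it remains in unrated runs, and its value must come from them. For the completed visits, describe harmonics separately as possibly task-related and regard the fundamental as tentative. The approach has little evidence behind it and needs validating for cooling and neuropathy.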